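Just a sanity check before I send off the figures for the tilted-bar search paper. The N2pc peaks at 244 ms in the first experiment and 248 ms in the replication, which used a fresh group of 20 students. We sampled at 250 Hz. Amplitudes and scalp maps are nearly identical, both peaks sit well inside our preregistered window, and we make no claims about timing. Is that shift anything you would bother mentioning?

No. At 250 Hz, 4 ms is a single sample, and peak latencies routinely vary by more than that between groups of 20 people. With matching amplitudes and scalp maps, and both peaks inside your preregistered window, you have a clean replication. Send the figures as they are.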